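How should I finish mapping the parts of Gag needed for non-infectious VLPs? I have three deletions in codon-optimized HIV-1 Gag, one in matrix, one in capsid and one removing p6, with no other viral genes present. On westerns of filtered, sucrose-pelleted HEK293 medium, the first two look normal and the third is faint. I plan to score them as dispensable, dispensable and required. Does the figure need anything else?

It needs electron micrographs, especially of the two that look normal. Gag can produce a strong pellet band, even on a stained gel, while forming no recognizable VLPs. The suspected cause is aggregated protein shed on membranes that pass through both filter and cushion.

1. Repeat the panel alongside full-length Gag and empty vector in your own expression system. Findings from proviral clones may not carry over.

2. Quantify lysates and pellets by one detection method that recognizes every construct. Compute 100 × (mutant pellet/lysate) / (full-length pellet/lysate), and label the axis "release of pelletable Gag."

3. Fix the producer cells when you collect the medium, at about 48 hours, and have thin sections cut for every construct. Inspect the plasma membrane, cytoplasm and spaces between cells across independent transfections. The full-length control should contain dense spherical shells about 100 nm in diameter.

4. Read each blot with its images. A band accompanied by round buds and free particles supports VLP formation. A band with nothing but wide, dense membrane patches points to faulty assembly. Little or no band suggests a scission defect if particles are tethered, or a targeting defect if they lie inside the cell. Expression with neither band nor structures suggests that assembly fails early.

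5. Where the two disagree, image the pellet, since sections can miss scarce or irregular particles. Protease protection and myristoylation dependence won't resolve it, because vesicles loaded with Gag could pass both tests.

If you find only aberrant structures, say that the region is needed for recognizable VLPs under your conditions. The deletion might cause misfolding, so don't claim essential contacts. If you can't get images, report release and leave VLP formation open.

The evidence for this false positive is narrow and qualitative, and its frequency is unknown. Your own micrographs will show whether it affects your panel.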